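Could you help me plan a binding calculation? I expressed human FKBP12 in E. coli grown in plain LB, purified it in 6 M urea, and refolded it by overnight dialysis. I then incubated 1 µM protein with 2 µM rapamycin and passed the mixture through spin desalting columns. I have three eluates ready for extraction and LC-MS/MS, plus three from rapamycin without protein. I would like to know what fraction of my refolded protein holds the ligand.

Most people would subtract the ligand-only eluate and divide by recovered protein, and that is the right calculation for your experiment.

It falls short when a protein arrives already carrying the compound being measured. ATP and ADP, for example, can come along from the expression host despite urea and dialysis. Measuring those requires a separate extract of protein that received no ligand, because a protein-free blank misses them. Your analyte is rapamycin, which E. coli does not make and LB does not contain. Whatever you find came from your addition, so your existing samples will do.

1. Measure the protein in each eluate with an assay sensitive enough for these dilute samples. Use that amount in the calculation, since column losses would otherwise make occupancy look too low.
2. Extract equal volumes of all six eluates at a final concentration of 80% methanol, including a labeled rapamycin internal standard. Spin out the precipitate. Keep tubes and timing the same throughout, because rapamycin can stick to surfaces.
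3. Prepare a calibration curve in matching buffer and methanol, covering the range from the blanks to full occupancy.
4. Run the extracts, placing solvent injections after high standards and before the ligand-only samples to check for instrument carryover.
5. Convert the results to moles per eluate, and calculate occupancy = (rapamycin with protein − rapamycin without protein)/recovered FKBP12. The subtraction accounts for free drug that slipped through the column.
6. Report the mean and its uncertainty, and accept binding only if the difference exceeds that uncertainty.

FKBP12 has one rapamycin site, so this ratio estimates the fraction you want. Treat it as a minimum, since any drug released during desalting is lost. A rapidly dissociating ligand would call for an equilibrium assay, but rapamycin binds tightly enough for a quick spin column to be reasonable.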